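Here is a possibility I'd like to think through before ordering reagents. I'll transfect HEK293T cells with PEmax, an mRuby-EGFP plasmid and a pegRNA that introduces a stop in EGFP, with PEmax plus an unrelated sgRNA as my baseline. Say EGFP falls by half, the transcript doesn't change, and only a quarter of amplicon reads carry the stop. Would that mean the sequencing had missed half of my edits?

Your only baseline is an unrelated sgRNA, so nothing in the design measures protein loss without the edit. In this system, Cas9 H840A nickase lacking reverse transcriptase, with a targeting pegRNA, gives modestly less EGFP than that baseline. Transcript levels stay similar there as well, so unchanged mRNA would not rule it out.

Such background could explain part of your gap. It is also possible that plasmids never expressed or edited would dilute the reads, understating editing among active copies. Those numbers could not tell you how much either contributes.

Order the nickase and a non-targeting pegRNA in your pegRNA's GFP-free backbone, and run each protein with each guide at equal DNA doses. A guide-dependent fall with nickase would establish targeting background. Both nickase groups falling equally below non-targeted PEmax would implicate the plasmid swap, while no fall would mean no detectable background. Even after subtraction, the readouts might differ.

Provided your quarter counts indel-free edits among all mapped reads, with over 50,000 reads, you would report 25% editing and 50% protein reduction.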